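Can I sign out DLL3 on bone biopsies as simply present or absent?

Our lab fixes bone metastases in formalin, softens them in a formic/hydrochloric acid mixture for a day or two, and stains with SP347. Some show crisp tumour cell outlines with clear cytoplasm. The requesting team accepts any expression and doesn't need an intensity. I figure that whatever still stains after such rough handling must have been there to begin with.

Best answer: Not for the ones showing only outlines. That much strong acid can create membranous SP347 staining in negative cells, whereas real DLL3 is typically granular and cytoplasmic. Report membranous-only cases as "indeterminate, possible decalcification artefact" and keep them off the positive list. Don't call them negative, as acid also weakens real signal. Settle them on undecalcified or validated, gently decalcified tumour, since restaining the block undoes nothing. The evidence is thin and comes from cell lines, so check your process by putting known negative material through it alongside formalin-only material.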